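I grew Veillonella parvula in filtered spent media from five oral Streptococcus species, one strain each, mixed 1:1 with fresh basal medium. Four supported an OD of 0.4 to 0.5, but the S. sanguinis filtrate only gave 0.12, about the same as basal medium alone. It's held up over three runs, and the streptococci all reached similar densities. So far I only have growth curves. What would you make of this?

I suspect the S. sanguinis filtrate contains too little lactate, the main energy source for V. parvula. Growth matching the basal control fits missing food a little better than inhibition, and similar streptococcal densities don't guarantee similar lactate yields.

I'd consider these explanations in order.

1. The strain made less lactate. With oxygen or limited sugar, S. sanguinis diverts pyruvate towards acetate and other products. Growing it anaerobically with about 25 mM glucose should favor lactate.
2. Hydrogen peroxide carried over. S. sanguinis makes it when oxygen is available, and it passes through filters. This is a strong contender if you grew the streptococci in air or a CO2 incubator. Catalase treatment or anaerobic growth should fix it.
3. The mixture is too acidic. This is less likely, since S. sanguinis isn't an unusually strong acidifier, but check all five mixtures and adjust them to pH 6.5 to 7.

Measure L-lactate in all five filtrates with an enzymatic kit, and test fresh filtrate with peroxide strips before mixing, since reducing agents in the medium can hide it. Choose an NADH-based lactate kit, because peroxide interferes with oxidase-based ones.

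Then grow V. parvula in triplicate in the pH-adjusted S. sanguinis mixture with no addition, 20 mM sodium L-lactate, catalase pretreatment (about 100 U/mL for 30 minutes), or both. Include basal medium with and without lactate, and reduce everything equally before inoculating. Rescue by lactate indicates a shortage, rescue by catalase indicates peroxide, and needing both is plausible because pyruvate oxidase can cause both problems.

If neither helps while basal medium with lactate supports growth, titrate the filtrate from 5 to 50% into that medium. Dose-dependent inhibition would justify heat, protease and size-fractionation tests for another inhibitor.

For now, this is a reproducible result for one strain. Even a type strain can lose a fermentation pathway and still grow well, so if lactate stays low anaerobically with ample glucose, check its lactate dehydrogenase gene for a premature stop or frameshift. Test two or three more S. sanguinis isolates before describing the result as a species trait.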